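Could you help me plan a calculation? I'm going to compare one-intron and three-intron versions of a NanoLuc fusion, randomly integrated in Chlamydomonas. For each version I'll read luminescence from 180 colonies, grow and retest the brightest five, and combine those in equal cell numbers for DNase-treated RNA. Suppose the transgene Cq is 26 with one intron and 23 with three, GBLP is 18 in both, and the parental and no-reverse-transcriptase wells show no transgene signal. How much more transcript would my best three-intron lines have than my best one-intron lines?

They would have about eight times as much, and the ordinary ΔΔCq calculation is all you need.

Pooled RNA can hide a construct difference when it comes from unscreened colonies of which only a minority express, a proportion that varies widely from lab to lab. Your RNA will come from confirmed bright clones, chosen from screens of the same size, and your question concerns exactly those lines. You can therefore take the readings at face value.

First, subtract GBLP from the transgene Cq in each sample to allow for differences in RNA input. That gives a ΔCq of 26 − 18 = 8 for one intron and 23 − 18 = 5 for three.

Next, treat the one-intron version as the control, so that ΔΔCq is 5 − 8 = −3. The fold change is 2^(−ΔΔCq), which is 8.

In the figure legend, say that each pool held the top five of 180 clones. With those readings, conclude that your best three-intron lines carry roughly eightfold more transcript than your best one-intron lines.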